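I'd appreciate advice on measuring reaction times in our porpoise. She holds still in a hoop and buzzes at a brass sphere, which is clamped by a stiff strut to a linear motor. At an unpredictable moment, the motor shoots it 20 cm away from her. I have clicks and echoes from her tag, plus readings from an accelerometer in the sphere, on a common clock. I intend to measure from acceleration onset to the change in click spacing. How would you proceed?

The stiff strut is the important detail, because it makes the sphere's first acceleration the start of its retreat. Go ahead with acceleration onset as time zero.

That choice goes wrong with a slack tether. The tether straightens and spins the sphere before towing it, so the sensor can lead any useful echo change by around a tenth of a second. One then has to time the stimulus from the range reversal in the tag's echoes. Your clamp permits neither straightening nor spinning, and there is no such lead to correct.

Align the trials on onset and divide the 500 ms on either side into 50 ms bins. For each bin, calculate the fraction of changes in click spacing that are increases. Spacing also drifts during undisturbed buzzes, so build a chance level by pairing trials at random 1,000 times, transferring one trial's delay between buzz start and onset to its partner. Report the first bin after onset that beats chance. Give the root-mean-square acceleration too, with gravity removed, since response timing can depend on stimulus strength.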